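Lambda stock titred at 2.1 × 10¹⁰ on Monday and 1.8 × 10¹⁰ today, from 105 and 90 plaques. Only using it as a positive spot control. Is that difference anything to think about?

No, those are effectively the same titre. A count of about 100 plaques has a standard deviation of about 10 from sampling alone, so 105 and 90 agree well even before allowing for pipetting.

Call it 2 × 10¹⁰ PFU/mL and carry on. A 5 µL spot of a 100-fold dilution delivers about a million phage, plenty for a clear positive on a sensitive host. Keep the stock at 4°C in SM or another magnesium-containing buffer, and retitre only if the spot weakens noticeably or you need it for something quantitative.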